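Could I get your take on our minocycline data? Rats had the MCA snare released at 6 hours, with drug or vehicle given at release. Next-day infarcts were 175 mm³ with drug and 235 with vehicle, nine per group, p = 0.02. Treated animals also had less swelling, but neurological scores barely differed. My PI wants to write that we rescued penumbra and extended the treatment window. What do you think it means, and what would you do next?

My best bet is that minocycline limited swelling and injury caused by late reperfusion. In rats, most penumbra is gone by about three hours, so little would be left to rescue at six. Reopening that late can even produce a larger next-day infarct than permanent occlusion, possibly through blood-brain barrier damage, which minocycline plausibly limits by inhibiting MMP-9 and inflammation. This overshoot can occur in hypertensive rats but may not hold in your model, so check for it.

Edema inflates next-day infarct volumes, so first check whether yours are corrected. With the tracer blinded, subtract surviving ipsilateral tissue from the contralateral hemisphere volume. If the 60 mm³ gap largely disappears, you mainly have an edema effect. If it persists, you may have tissue protection, although cell death could simply be delayed. The neurological scores settle little, because coarse scales are insensitive with nine per group.

I would then do the following:

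- Run permanent occlusion alongside both six-hour groups, measuring all at 24 hours after onset. If vehicle exceeds permanent and minocycline only matches it, the drug probably prevents harm from reopening. Extending the window requires beating permanent occlusion.
- Check temperature and blood flow records, since mild cooling or unequal reperfusion could mimic protection. Confirm reflow in future animals, because a vessel snared for six hours may not reopen.
- Repeat with randomized, blinded groups surviving 14 to 28 days, using histology and adhesive removal or cylinder tests to see whether the benefit lasts. Power it for a smaller effect, which probably means 15 to 20 per group.
- Measure brain water, IgG leakage and hemorrhage at 24 hours in a separate cohort to test the barrier explanation.
- Test the window by comparing drug and vehicle with release at two, four and six hours, plus permanent occlusion. Include early dosing during ischemia, which has a better chance of keeping tissue alive until reperfusion.
- If you have MRI, map the diffusion-perfusion mismatch just before release and follow its fate, which directly tests penumbral rescue.

For now, I would write, "Minocycline given at reperfusion after six hours of occlusion reduced swelling and 24-hour lesion volume, without a detectable improvement in neurological score," and report the corrected volumes alongside. Less swelling after late recanalization would be a worthwhile finding in itself.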